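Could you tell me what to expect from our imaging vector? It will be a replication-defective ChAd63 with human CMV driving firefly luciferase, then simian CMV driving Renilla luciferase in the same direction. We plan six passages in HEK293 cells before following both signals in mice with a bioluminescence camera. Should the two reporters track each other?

Firefly could be weak or absent while Renilla persists. In this backbone and cell line, the gene between those promoters can be almost entirely lost within three passages, probably by promoter recombination.

Make one vector per reporter and titrate the mixture. If they must share a genome, first try human CMV followed by EF1α. Before injecting any tandem stock, digest its purified DNA beside the parental plasmid to release the firefly gene. Reject the stock if that fragment is weakened and new bands appear.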